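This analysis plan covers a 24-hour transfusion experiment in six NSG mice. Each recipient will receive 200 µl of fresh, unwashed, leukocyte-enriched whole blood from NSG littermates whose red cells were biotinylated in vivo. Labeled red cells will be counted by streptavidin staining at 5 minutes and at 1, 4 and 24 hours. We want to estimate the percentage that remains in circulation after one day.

The donors are mice of the recipients' own strain, so the 5-minute sample is a suitable 100% reference. That reference becomes misleading when human blood is given to NSG mice. Human cells are partly sequestered before the first bleed, and with unwashed, leukocyte-enriched blood their apparent return pushes later values above baseline. Fresh red cells from littermates face no species barrier and should simply have mixed into the circulation by 5 minutes.

We will therefore normalize in the standard way. For each recipient, survival equals 100 times the labeled fraction of red cells at a given time, divided by the labeled fraction at 5 minutes. We will plot individual curves and report the mean 24-hour value with its 95% confidence interval.

We expect a nearly flat curve with a small loss by the next day, since mouse red cells live for several weeks. Readings slightly over 100% will be retained as ordinary measurement variation. We will not fit a half-life, because one day covers too little of the cells' lifespan.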